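Enzyme digestion is meant to identify the sugars that end a chain: if an enzyme removes one, a chromatographic peak moves. In zebrafish eggs, however, galactose joined to another galactose resists bovine testis galactosidase, so it gets scored as absent.

Similarly, autometallography, a stain for metals, can leave brain sections blank although mass spectrometry finds silver or mercury, probably because only some inorganic deposits stain. Both methods report a subset that is easily mistaken for the whole.

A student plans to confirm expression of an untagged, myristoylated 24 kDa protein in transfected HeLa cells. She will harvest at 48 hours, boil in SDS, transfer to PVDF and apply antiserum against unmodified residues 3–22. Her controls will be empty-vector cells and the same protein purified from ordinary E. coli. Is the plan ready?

Her positive control and her sample are chemically different, because E. coli doesn't myristoylate proteins. A detector proved on one form may stay silent on another.

| Detector | Sees | May miss |
|---|---|---|
| Enzyme | Ordinary terminal galactose | Galactose on galactose |
| Stain | Inorganic deposits | Other metal compounds |
| Antiserum | Bacterial standard | Myristoylated protein |

She could therefore get perfect controls and wrongly declare that expression failed.

The plan needs an addition. An N-terminal peptide antiserum can scarcely register denatured myristoylated protein, even with Gly2 beyond the peptide's edge, though how many sera do this is unknown. She should probe dilutions of her standard and of confirmed myristoylated protein with both the serum and an antibody to a distant epitope, and judge expression by the second antibody.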